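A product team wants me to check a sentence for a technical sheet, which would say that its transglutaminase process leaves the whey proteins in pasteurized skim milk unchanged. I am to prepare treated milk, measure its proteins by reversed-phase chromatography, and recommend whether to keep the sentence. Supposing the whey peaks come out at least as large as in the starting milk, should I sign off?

I cannot sign on that evidence alone. The enzyme's preference for casein makes the sentence plausible, but pasteurized skim milk treated with Activa YG loses whey monomer band intensity as the dose goes up, and its whey peaks can swell at the same time. The result the team hopes for could thus appear even if the sentence were false. Whether other preparations and incubation conditions do this is unsettled, so I need to look directly at the monomers in our process.

I will split one lot into a zero-dose control and several enzyme doses, including the team's, and incubate and heat them all alike. An extra enzyme-free portion will skip inactivation to show the contribution of that heating. Then I will run equal loads on 4–20% SDS-PAGE without reducing agent, identifying the whey bands with milk protein standards.

The comparison that matters most is the team's dose against the heated control. If their whey bands match, I will approve a statement that the monomers are preserved. If the treated bands are weaker, I will strike the sentence.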